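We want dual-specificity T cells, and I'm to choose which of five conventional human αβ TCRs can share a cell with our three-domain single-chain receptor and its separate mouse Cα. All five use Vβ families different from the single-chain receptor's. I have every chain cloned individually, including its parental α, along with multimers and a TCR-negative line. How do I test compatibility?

Individual clones invite testing pieces two at a time, away from their normal companions. But a subunit separated from its mate will often accept a substitute that it would otherwise mostly ignore. Each α here will really arrive with its β, and the single-chain receptor with Cα. Testing α alone would probably make all five look incompatible, since nearly any lone α rescues surface expression.

I'll exclude a partner only for interference that remains under competition. I'll stain the single-chain Vβ with each complete αβ pair, then add Cα and measure how much intended multimer binding survives. To learn whether our receptor is open to Vα replacement at all, I'll silence its CDR3α by point mutation, checking that with Cα it stays on the surface and loses binding. Binding restored by parental α, despite Cα and a nonparental β, would show that it is.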